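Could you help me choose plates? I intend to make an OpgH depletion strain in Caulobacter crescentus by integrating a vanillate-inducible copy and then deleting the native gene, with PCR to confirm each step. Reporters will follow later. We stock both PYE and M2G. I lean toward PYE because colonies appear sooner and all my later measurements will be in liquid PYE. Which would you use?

Use M2G. These strains can fail to be recovered in PYE yet be obtainable in M2G, even though the completed strain grows like wild type in PYE with inducer. The evidence is a brief, unquantified observation in NA1000, and the cause is unknown, so don't count on PYE with added salt as a substitute.

1. For about 500 mL of plates, autoclave 465 mL water with 7.5 g agar. Cool it to pouring temperature. Add 25 mL 20× M2 salts, 500 µL 500 mM MgSO4, 500 µL 10 mM FeSO4/10 mM EDTA, glucose to 0.3%, your selection supplements and vanillate. A reasonable starting concentration of vanillate is 0.5 mM.

2. Integrate and verify the inducible copy. Then delete the native gene, working in M2G at 30°C with vanillate in every culture and plate. Depletion is lethal in both media, and M2G cannot make up for missing inducer or a broken copy.

3. Allow extra time for colonies. Restreak candidates, confirm the deletion and the complementing copy by PCR, and freeze verified clones.

4. If you get none, split the construction and a neutral control between M2G and PYE, with identical inducer and selection. Genotype about 24 colonies per medium. If only the control is recovered, check complementation and construct toxicity. If the control fails as well, troubleshoot the procedure. Failure on a single medium does not show that the strain cannot be made.

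5. Grow the finished strain for your measurements in liquid PYE with vanillate, as you intended.

6. When it is time for reporters, the strain's good growth in PYE will make those plates tempting, but it does not show that a derivative can be recovered there. Return to M2G with vanillate for each addition.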